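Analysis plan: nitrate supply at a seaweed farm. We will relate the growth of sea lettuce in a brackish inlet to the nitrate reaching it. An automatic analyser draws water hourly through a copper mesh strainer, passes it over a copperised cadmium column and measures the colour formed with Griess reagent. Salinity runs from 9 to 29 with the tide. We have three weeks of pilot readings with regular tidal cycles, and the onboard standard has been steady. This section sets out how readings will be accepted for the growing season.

A Griess reading counts only the nitrate whose diazonium intermediate survives to become dye, and Cu(I) appears to destroy that intermediate catalytically. Thiols and chloride in brackish water can apparently hold copper from our strainer in this form, so readings could be 20–90% low while still following the tide. The onboard standard bypasses the strainer and cannot show this. The column's coating is no reassurance either, since it should stay metallic while the cadmium corrodes.

1. Before collecting further data, we will replace the strainer with a 0.45 µm polyethersulfone filter in a plastic holder and guard. Copper, brass, bronze and copper paint will be kept away from the sampled water. This change matters most.
2. We will manage fouling by changing filters at an interval confirmed at the farm, adding mechanical cleaning if necessary.
3. We will pass fresh inlet water of low, middle and high salinity through both intakes in replicate, allowing the usual hour of standing. Percentage bias is 100 × (copper reading/plastic reading − 1), judged against replicate scatter. Clean standards and Cu(II) spikes cannot substitute, because a cadmium system can pass both and still fail on site.
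4. We will repeat the comparison with nitrate in artificial seawater containing 8 mg/L glutathione, a thiol that mimics the estuarine effect. Humic acid is not a suitable replacement.
5. During the season, we will fill bottles away from the intake as the analyser samples, and plot the percentage difference against salinity.

If the strainer causes a bias, we will exclude the pilot readings from the growth analysis. The loss tends to increase with salinity, so one correction factor cannot repair them. The Cu(I) explanation is inferred, but the paired comparison will reveal a loss whatever its cause.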